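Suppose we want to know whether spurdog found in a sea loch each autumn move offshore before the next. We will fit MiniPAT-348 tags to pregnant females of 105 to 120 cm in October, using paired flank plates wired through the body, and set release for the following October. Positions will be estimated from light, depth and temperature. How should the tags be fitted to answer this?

A track ends at programmed release or attachment failure, whichever comes first. Wires through only the muscle behind the first dorsal fin can work out, ending most tracks at around six to seven months, going by one season's evidence. October plus that interval gives April or May, so a summer migration would go largely unseen.

We therefore need an attachment that can last twelve months, which forward plates can on females this large. Seat them below the fin, passing the front wire through the cartilage where the first dorsal spine starts and the second through the muscle behind, both clear of the vertebral column.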